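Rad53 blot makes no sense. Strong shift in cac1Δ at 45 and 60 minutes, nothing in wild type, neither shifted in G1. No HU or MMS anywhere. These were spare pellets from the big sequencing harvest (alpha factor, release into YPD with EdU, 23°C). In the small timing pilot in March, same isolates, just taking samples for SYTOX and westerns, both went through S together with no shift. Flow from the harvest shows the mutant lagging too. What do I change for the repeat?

Drop the EdU, assuming the pilot had none. A dose that wild type tolerates can activate the checkpoint and impede S phase in cac1Δ. That would explain the lag, the shift and the clean G1 samples.

For a maturation time course, density label both strains, which leaves DNA chemistry unchanged. Grow and arrest in ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate medium, hold for 60 minutes in YPD with alpha factor, then release. After MNase, separate replicated heavy-light from heavy-heavy DNA on CsCl gradients. Enrichment is weaker, and you miss roughly the first five minutes after replication.

Before another big harvest, confirm the cause: split one arrested culture of each strain and release at 23°C with and without EdU, with matched solvent. Take SYTOX and Rad53 samples in G1 and at 30, 45, 60 and 90 minutes.

A fifth or a twentieth of your dose, a 5 to 10 minute early S pulse with thymidine chase (favouring early replicating regions), or BrdU immunoprecipitation might work, but are unproven here. Each must restore timing, leave Rad53 unshifted and still capture enough DNA.

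If the mutant shifts without EdU, restreak from the frozen stock and test a second isolate. If nothing shifts even at full dose, suspect the scale-up and match the pilot's density, arrest length and aeration.

Treat the existing sequencing cautiously, since differences could reflect checkpoint activation or slower replication as well as CAF-1 loss. Next time, blot spare pellets before making libraries.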